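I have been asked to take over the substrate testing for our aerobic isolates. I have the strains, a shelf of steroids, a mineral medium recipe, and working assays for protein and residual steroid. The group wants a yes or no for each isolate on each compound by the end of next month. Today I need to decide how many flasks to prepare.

Ordinarily I would add every steroid the same way, but then unsuitable delivery would look like inability to grow. The carrier needed depends on both strain and steroid, and I cannot deduce it from solubility or from growth on another compound. I will therefore try each pair without carrier, with methyl-β-cyclodextrin and with tyloxapol, at levels the strain tolerates. Either carrier can fail where the other works. If glassware runs short, I will start with one condition and put every negative through the other two before recording it as not detected.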